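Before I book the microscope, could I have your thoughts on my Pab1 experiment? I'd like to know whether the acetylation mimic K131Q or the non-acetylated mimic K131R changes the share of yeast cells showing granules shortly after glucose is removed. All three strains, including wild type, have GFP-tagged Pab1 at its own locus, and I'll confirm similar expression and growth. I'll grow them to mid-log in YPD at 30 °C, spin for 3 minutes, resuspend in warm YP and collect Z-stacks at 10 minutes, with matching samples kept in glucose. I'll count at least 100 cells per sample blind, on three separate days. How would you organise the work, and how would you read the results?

A single reading at 10 minutes cannot distinguish slower granule formation from a lasting defect. However, the question concerns the share of cells with granules shortly after glucose removal, and either mechanism would be a real change in that share. A time course is needed only for a claim about persistence.

Handling could matter, since pelleting can stress cells and residual glucose can blunt the response. A three-minute spin with thorough removal of the supernatant should contribute little, and would have to affect the strains differently to create a mutant phenotype. Spinning the glucose controls and resuspending them in warm YPD checks for handling-induced granules, while a clear wild-type response confirms adequate starvation.

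The work is best organised as six samples per day, harvested at matched density and staggered so that each is imaged 10 minutes after resuspension. Strain order should rotate between days, with fixed exposure, stack spacing and granule criteria. Each day's percentage of positive cells provides one replicate, compared with that day's wild type.

The experiment can go ahead as planned. Glucose controls should be mostly diffuse, and starved wild type should show a clear rise. Fewer positive cells with K131Q, with K131R at or above wild type, would suggest that acetylation restrains early granule formation, while the reverse would suggest that it promotes it. A similar shift in both mutants would point to a requirement for lysine itself. No difference would mean no detectable effect on the share of cells with granules at 10 minutes.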